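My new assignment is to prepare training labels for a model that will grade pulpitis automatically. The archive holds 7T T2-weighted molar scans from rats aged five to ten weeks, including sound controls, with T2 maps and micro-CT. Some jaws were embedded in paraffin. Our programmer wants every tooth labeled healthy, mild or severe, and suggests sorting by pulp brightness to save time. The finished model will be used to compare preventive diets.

The model will inherit whatever my labels get wrong. Nearly every sound horn is bright in rats this young, and moderate caries looks similar. Worsening inflammation takes up more area without a detectably higher peak, then appears dark at an exposure. Sorting by brightness could therefore label the worst teeth healthy and make a poor diet look protective.

I'll build the labels in this order.

1. I'll assign carious teeth a micro-CT depth of middle third, inner third or pulp exposure, without viewing the MRI. Animals under six weeks get their own analysis because their apices may be open.

2. I'll chart horn brightness in sound teeth at each age, setting aside some control animals for testing.

3. Working through adjacent slices, I'll replace the requested classes with "indistinguishable from normal," "coronal spread" and "dark zone at exposure." This matters most. The first class will include some early pulpitis, so I can't call it healthy.

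4. I'll store the ratio of maximum pulp signal under the lesion to maximum deep masseter signal in that slice, to support the dark-zone labels. A mean would sink if I clipped dentin, and a broad region would let bright pulp mask the darkness. The T2 maps will tell me whether muscle is stable across animals and ages.

5. I'll try quantifying spread as the share of coronal pulp exceeding a muscle-normalized threshold, with controls supplying both threshold and normal range. That remains an unvalidated measure.

6. I'll require the reserved controls to come out negative, then have the blocks stained. I expect no CD43- or CD68-positive cells in sound horns, a wider distribution with spreading brightness, and accumulation plus MMP9 in dark zones.

The documentation must say that these patterns have thin support, from males of one strain, and are unproven in humans. Any diet comparison aimed at early pulpitis will still need histology.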